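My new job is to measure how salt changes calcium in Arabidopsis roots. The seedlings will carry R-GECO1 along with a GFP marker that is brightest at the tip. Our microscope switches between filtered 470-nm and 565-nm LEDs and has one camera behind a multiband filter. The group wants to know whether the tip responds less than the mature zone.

The brightest GFP sits exactly where we suspect a smaller response. Any GFP light in the red frames would add to baseline F and lower ΔF/F there, handing us the answer we expect.

It's tempting to dismiss this because GFP scarcely absorbs at 565 nm. But LEDs of this type can also give off light around 425 nm that sneaks past the excitation bandpass, and our emission filter never shuts out green. I don't know that the leak is large enough to count. Still, a 450-nm longpass costs little, so it goes in front of that LED.

Then I need GFP-only and wild-type seedlings of the same age, imaged under both LEDs at my real settings. Roots autofluoresce, so I'll subtract wild type zone by zone. I'll scale the leftover 565-nm signal by experimental green brightness over control green brightness.

If it's sizeable beside R-GECO1, I'll try the longpass in and out. A fall beyond normal transmission loss means violet leakage, and otherwise I'll look at my blank or direct excitation. If it's negligible, I'll compare the zones from the red frames as they are.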